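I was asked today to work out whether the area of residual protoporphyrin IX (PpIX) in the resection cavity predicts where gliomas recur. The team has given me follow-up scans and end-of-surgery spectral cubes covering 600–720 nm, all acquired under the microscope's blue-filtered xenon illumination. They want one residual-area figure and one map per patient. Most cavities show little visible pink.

My areas will depend on faint pixels, so the baseline comes first. Lamp leakage can overpower autofluorescence and tilt spectra upward. If I force a decline, I will probably erase real residual signal before examining recurrence. I'll fit nonnegative PpIX and photoproducts plus b₀ + b₁(λ − 660)/60, with both background terms free in sign. I'll count pixels whose PpIX amplitude exceeds its own 99.99% confidence half-width. Since the bias is only inferred, I'll add known signals to blank spectra and see how much I recover.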